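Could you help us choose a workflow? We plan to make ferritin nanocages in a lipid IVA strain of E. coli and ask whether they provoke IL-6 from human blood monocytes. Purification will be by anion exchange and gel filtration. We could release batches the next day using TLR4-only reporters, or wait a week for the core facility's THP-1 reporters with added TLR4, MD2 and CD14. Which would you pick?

Your quicker test recognises fewer things than your experimental cells do. When a pass depends on one specific response being absent, real activity can pass too. Microbiologists meet this when counting mutants that escape dependence on a cell-wall nutrient: ordinary plates miss many, probably because they burst before making colonies.

Your uncounted escapees would be stimulants that bypass TLR4. Cobalt-purified protein from such strains can contain them, probably as lipoproteins. I can only suspect the same of your cages, but gel filtration isn't an established cure, and you could blame ferritin for a contaminant's IL-6.

Wait for the CD14-rich line, and don't accept a substitute merely because it detects synthetic lipopeptide. Meanwhile, treat a portion with polymyxin B resin, which strongly reduces the activity in those cobalt preparations although they are TLR4-negative. Try 200 µl per milligram for eight hours at room temperature, then check recovery and cage integrity. Submit treated and untreated samples at matched concentrations. Successful cleanup should lower the signal, ideally to that of buffer at your working dose.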